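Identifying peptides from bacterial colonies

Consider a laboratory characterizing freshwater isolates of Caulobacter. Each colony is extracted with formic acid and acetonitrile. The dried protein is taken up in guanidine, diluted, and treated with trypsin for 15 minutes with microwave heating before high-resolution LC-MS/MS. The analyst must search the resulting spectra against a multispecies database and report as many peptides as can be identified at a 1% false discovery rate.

Rapid digests can consist mostly of heavily miscleaved peptides, which a search restricted to two missed cleavages cannot reveal. Therefore, examine all fragmented precursors first, using M = z × (m/z − 1.0073). Abundant masses above 3,000 Da call for five missed cleavages, a ceiling near 6,000 Da, and suitably broad length and charge ranges. Expect roughly two and a half times as many peptides. Because this estimate has a narrow basis, test limits two through five at constant FDR, extend the series if necessary, and select the first that approaches the plateau.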